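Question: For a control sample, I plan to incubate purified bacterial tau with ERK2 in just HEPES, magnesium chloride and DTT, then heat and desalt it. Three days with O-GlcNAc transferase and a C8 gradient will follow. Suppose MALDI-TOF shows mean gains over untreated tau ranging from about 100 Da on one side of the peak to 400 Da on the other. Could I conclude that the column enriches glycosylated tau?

Best answer: Placing a modifying enzyme ahead of a delicate separation can be risky, because its assorted products may blur the small shift you hope to exploit. Tau that has been phosphorylated shows no detectable O-GlcNAc enrichment on C8, probably for this reason, so preparations normally leave phosphorylation until enrichment and recycling are finished.

But that interference requires phosphate on the protein, and your incubation contains no ATP. With nothing for ERK2 to transfer, the column receives unphosphorylated tau.

So yes, the ordinary reading holds. Divide each gain by 203 Da, which gives averages from about half a GlcNAc to two per molecule. Pool from the heavier side until you have the protein you need, and recycle the rest as usual.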